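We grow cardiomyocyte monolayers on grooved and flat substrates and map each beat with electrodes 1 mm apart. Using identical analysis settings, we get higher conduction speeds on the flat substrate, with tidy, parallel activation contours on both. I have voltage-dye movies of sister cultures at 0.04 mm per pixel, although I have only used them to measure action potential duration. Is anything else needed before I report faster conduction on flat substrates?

Yes, use those movies. Fronts that wander between electrodes look faster because differently directed arrival-time gradients partly cancel. That averaging also tidies your contours, so they offer no reassurance. If one substrate produces more wandering, the ranking could reverse despite identical settings.

Bin both sets of movies progressively to 1 mm, redetect activation times T at each step, and plot local speed, 1/‖∇T‖, against spacing. The limited evidence for reversals comes from cortex, so this checks your own system. Claim faster conduction only if the advantage survives toward fine spacing.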